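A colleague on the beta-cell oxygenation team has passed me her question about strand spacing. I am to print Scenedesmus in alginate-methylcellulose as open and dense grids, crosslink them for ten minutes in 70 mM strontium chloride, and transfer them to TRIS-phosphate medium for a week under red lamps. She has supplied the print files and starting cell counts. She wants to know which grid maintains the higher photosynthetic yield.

Does anything need to happen between the bath and the culture wells? Printed Scenedesmus can suffer a delayed death when it leaves strontium and goes directly into RPMI-based medium. In that case, I would put five minutes in TRIS-phosphate in between. These grids, though, go into TRIS-phosphate and remain there all week. A separate soak would just put them in the same liquid twice, so I'll follow her procedure as written.

I'll print both geometries from one batch of ink, remove the crosslinker on time and add equal volumes of medium, enough to cover them. I'll also mix up their positions under the lamps so that uneven lighting cannot pass for a spacing effect.

On the first, fourth and seventh days, I'll record steady fluorescence, F, and the flash-saturated maximum, Fm′, at fixed instrument settings. Each grid gives me one value of (Fm′ − F)/Fm′ per visit. After repeating this with independent ink batches, I'll send her the difference between the designs and its uncertainty.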